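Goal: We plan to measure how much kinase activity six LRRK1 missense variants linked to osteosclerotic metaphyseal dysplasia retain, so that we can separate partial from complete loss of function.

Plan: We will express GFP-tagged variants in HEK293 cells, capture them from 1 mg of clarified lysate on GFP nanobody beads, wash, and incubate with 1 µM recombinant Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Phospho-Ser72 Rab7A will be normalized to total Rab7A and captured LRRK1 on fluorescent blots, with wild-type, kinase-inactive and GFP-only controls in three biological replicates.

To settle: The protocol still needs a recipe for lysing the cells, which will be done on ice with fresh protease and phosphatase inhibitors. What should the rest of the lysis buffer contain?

The detergent matters most, because we need LRRK1 to stay active through lysis, capture and washing. Our missense variants may be less stably folded than wild type, so a buffer that wild type tolerates could inactivate a variant that retains some function in cells. That protein would still bind the nanobody through its GFP and count fully on the blot. Normalization would then make partial loss look complete, and all three replicates would agree.

The habitual choice, 1% Triton X-100, extracts well and suits many kinases. However, LRRK1 is large and regulated through contacts between its domains, which detergent could disturb. Even a uniform loss of activity would hurt us, since it would push weak variants down toward the kinase-inactive background. We have little to gain from forceful extraction, as LRRK1 has no membrane-spanning segment and 1 mg of overexpressing lysate should provide plenty. CHAPS at 0.3% should open the cells, tends to preserve protein assemblies, and washes out readily. I can't be sure Triton would do harm, but avoiding it probably costs only a little yield.

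Other worries are largely covered. Unequal expression is handled by measuring captured LRRK1, and a contaminating Rab7A kinase should show up in our kinase-inactive and GFP-only controls. Cold lysis with phosphatase inhibitors should preserve activating phosphorylation. Rab7A is added as recombinant protein, so we don't need to recover it from membranes.

The remaining ingredients should keep fragile variants comfortable. Roughly physiological salt limits nonspecific binding, sucrose stabilizes folded protein, and a little reductant protects cysteines without troubling the nanobody. EGTA is preferable to EDTA because it removes calcium while sparing the magnesium that supports nucleotide binding in the ROC domain, where a weakened variant might lose its nucleotide first.

I am fairly confident in using 50 mM HEPES at pH 7.5, 150 mM NaCl, 0.3% (w/v) CHAPS, 270 mM sucrose, 1 mM EGTA, 2 mM magnesium chloride and 1 mM fresh DTT, plus our inhibitors. We should wash the beads in the same buffer, then exchange them into detergent-free kinase buffer just before the reaction.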